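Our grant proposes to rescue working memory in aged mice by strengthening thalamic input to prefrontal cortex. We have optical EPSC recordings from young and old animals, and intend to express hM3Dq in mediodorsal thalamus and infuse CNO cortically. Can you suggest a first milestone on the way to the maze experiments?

Make it a demonstration that CNO strengthens this synapse. Terminal hM3Dq can suppress release, so your rescue could weaken the input. The evidence is narrow and labs differ, which makes checking essential.

Co-express channelrhodopsin and record evoked EPSCs in cortical slices lacking thalamus. Compare five stable baseline minutes with the final five in 10 μM CNO, applying a two-sided test to 100 × (CNO − baseline)/baseline. Commit to the maze only if currents increase while channelrhodopsin-only controls stay unchanged. Otherwise, budget for validating somatic activation of retrogradely targeted neurons.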